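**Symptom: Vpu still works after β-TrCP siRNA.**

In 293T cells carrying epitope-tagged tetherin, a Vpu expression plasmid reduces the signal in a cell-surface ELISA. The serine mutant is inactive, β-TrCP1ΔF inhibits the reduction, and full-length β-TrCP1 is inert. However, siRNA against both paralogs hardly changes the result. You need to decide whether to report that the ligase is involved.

**Cause:** These findings are compatible. Mutation and ΔF both make one docking site unavailable, establishing only its importance, whatever the full-length control does. Meanwhile, siRNA may spare enough ligase to sustain activity.

**Remedy:** Assay both Vpu forms in parental, double-knockout and β-TrCP add-back cells, normalizing to each line's Vpu-free wells. Report ligase dependence if knockout brings wild-type activity down to the mutant's and add-back reverses this. A remaining gap supports a ligase-independent motif function. Published outcomes vary for unknown reasons, so verify this in the line you use.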